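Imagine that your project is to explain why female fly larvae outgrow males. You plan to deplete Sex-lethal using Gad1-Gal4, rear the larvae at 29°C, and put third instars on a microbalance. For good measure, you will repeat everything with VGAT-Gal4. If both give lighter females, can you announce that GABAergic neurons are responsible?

You cannot. Both patterns are only partly GABA-positive, and VGAT-Gal4 contains something Gad1-Gal4 lacks: the insulin-producing cells, where Sex-lethal promotes female growth. Matching weights needn't mean matching neurons.

So target those cells with Ilp2-Gal4, however normal insulin signalling looks. Then block knockdown in them with Ilp2-lexA::VP16 and lexAOP-Gal80, stain to confirm that Sex-lethal survives, and look for rescue. Try that with VGAT-Gal4 too, where the outcome is still an open question. Until you've shown that the GABA-positive subset does the job, say "required in Gad1-Gal4-expressing cells".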